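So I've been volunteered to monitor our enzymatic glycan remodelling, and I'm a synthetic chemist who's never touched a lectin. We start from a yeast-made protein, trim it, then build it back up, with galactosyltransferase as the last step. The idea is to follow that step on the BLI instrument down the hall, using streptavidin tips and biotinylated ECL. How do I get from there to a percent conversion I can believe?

You get there by calibrating against standards of your own protein and anchoring them with mass spectrometry. ECL binds the terminal β1,4-galactose you are installing, but its response isn't proportional to conversion, because proteins with several galactoses bind disproportionately well.

Make two standards: the material just before galactosyltransferase, and a batch driven to completion with extra enzyme and UDP-galactose. Check both by intact LC-MS, where each galactose adds 162 Da, as a plateau alone doesn't prove completion. Mannose adds the same mass, so compare the two spectra directly. Mix them to give 0, 25, 50, 75 and 100% product at constant total protein.

Don't assume the 0% standard will be blank. Yeast-made protein can bind ECL without any galactose, possibly through high-mannose glycans, so incomplete trimming could look like conversion. This doesn't always happen and may not on BLI, so test both standards first. If the 0% binds appreciably, check for leftover high-mannose glycans by LC-MS and trim further. If the two still aren't well separated, follow the reaction by LC-MS instead.

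Hydrate the tips for ten minutes and load ECL at about 5 µg/mL to roughly 1 nm. Use HEPES-buffered saline with 0.05% Tween 20, 1 mM calcium chloride and 0.1 mM manganese chloride throughout. Try a 60 second baseline, 180 second association and 180 second dissociation at 1,000 rpm. Titrate the finished standard from about 0.1 to 3 µM, choose a concentration well below saturation, and read the response at a fixed time, subtracting a lectin-free reference tip. Adding 100 mM lactose to both buffer and sample should abolish product binding, but that only shows the lectin's binding site is involved. To confirm galactose, check that β1,4-galactosidase returns the signal to the 0% level.

Stop reaction aliquots with EDTA, then desalt into assay buffer, since the lectin needs its metals. Match protein concentrations carefully and run standards on every plate. Include an enzyme-only blank too, as the transferase may itself be glycosylated. Fresh tips are safest, although lactose washes can regenerate them if a repeated standard holds steady.

The catch is that a mixture of bare and finished protein may not bind like a real intermediate with half its branches filled. Run three or four time points by both BLI and LC-MS, and if they disagree, calibrate with those real samples instead. If the intact spectrum is too crowded, release the glycans with PNGase F and quantify by fluorescent labelling and HILIC. For just a few reactions, I'd use LC-MS directly, and I'd always use it to distinguish 90% from complete.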